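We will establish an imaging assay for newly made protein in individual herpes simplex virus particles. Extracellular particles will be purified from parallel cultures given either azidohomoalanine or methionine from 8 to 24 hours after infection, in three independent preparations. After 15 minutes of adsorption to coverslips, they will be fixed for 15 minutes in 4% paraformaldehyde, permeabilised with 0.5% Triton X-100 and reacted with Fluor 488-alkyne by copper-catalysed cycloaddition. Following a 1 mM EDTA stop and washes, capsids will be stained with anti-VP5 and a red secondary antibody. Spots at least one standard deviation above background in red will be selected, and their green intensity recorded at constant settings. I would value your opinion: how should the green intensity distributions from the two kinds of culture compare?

The azidohomoalanine particles should be clearly brighter in green. Their distribution should be broad and shifted well above that of the methionine particles, which should form a narrow peak near background. Some overlap at the dim end is to be expected.

Azidohomoalanine replaces methionine during translation, and the period from 8 to 24 hours covers most synthesis of the viral structural proteins. Each capsid contains nearly a thousand copies of VP5, and the tegument and envelope add thousands more protein molecules. Even partial substitution should therefore place many azides in each particle, and permeabilisation gives the small dye access to them. Brightness will vary with tegument content, accessibility and the share of protein made before labelling began. Selecting spots in red keeps the choice independent of the green signal, although the permissive threshold may add a few faint spots that are not particles to both sets.

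One might wonder whether the alkyne dye could light up particles without any azide. It can adsorb to protein and, with copper present, react weakly with cysteine thiols. To erase the difference, however, that background would have to rival the specific labelling of a particle carrying hundreds or thousands of azides. The cycloaddition is far more efficient than those side reactions, and washing removes most unbound dye. The methionine particles also contain essentially the same proteins and undergo the same fixation, copper treatment and washes, so they measure this background directly. It would raise the baseline in both groups and could not produce a shift specific to azidohomoalanine.

The design is sound as described. Compare the distributions within each of the three preparations, and use the upper tail of the methionine distribution, such as its 99th percentile, to define a positive particle. A consistent excess of green signal can be read as incorporation of protein made during the labelling period.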